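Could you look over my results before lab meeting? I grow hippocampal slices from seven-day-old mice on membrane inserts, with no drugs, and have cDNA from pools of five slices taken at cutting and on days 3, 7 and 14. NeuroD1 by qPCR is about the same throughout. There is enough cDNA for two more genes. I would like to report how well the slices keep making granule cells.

Flat curves like yours arise because whole-slice NeuroD1 mRNA can persist for two weeks in culture while granule cell production drops about 90%. Its specificity for differentiating progenitors in the animal does not make it a valid readout here.

Spend your remaining cDNA on DCX and Hes5, which follow the decline in untreated slices. Subtract reference Ct from target Ct, then calculate percentage of baseline as 100 × 2^−(ΔCt − mean day 0 ΔCt). Expect roughly half by day 3 and 20–30% later. That understates the loss, so measure production itself with BrdU/Prox1 counts in sister slices.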